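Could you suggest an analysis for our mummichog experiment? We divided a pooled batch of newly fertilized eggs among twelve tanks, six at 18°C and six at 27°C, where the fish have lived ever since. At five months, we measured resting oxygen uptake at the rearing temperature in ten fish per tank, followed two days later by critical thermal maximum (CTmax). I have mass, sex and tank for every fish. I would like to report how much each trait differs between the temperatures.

An ordinary comparison between groups will answer this.

Treatment order becomes a concern when the same fish is measured warm and then cold. Warm acclimation, or the CTmax trial that ends it, can leave heat tolerance raised and metabolism lowered weeks into the cold period. Your fish have each lived at one temperature since they were eggs, and their only CTmax trial came after respirometry. The cool group has no earlier warm period to carry over, so you need no order term or extra acclimation time.

1. Plot both traits against mass, marking tanks, and check the oxygen traces for leaks and background respiration.
2. Fit `CTmax ~ temperature + log(mass) + sex + (1 | tank)`. Temperature was applied to tanks, so you have six replicates per treatment. With one value per fish, there is no fish effect to fit.
3. Fit the same model to the natural log of oxygen uptake.
4. Inspect the residuals at each temperature, and allow separate variances if their spreads differ.
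5. Report the warm minus cool CTmax difference with its 95% confidence interval. Divide by nine if you want the gain per degree of rearing temperature.
6. Exponentiate the warm minus cool metabolic coefficient and its confidence limits to obtain the ratio of rates at a common body mass.

Describe these as average effects of living at each temperature, including effects on development. The metabolic ratio also includes the immediate effect of the measurement temperature. The data cannot rank individuals by plasticity, but they give you the group differences you asked for.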